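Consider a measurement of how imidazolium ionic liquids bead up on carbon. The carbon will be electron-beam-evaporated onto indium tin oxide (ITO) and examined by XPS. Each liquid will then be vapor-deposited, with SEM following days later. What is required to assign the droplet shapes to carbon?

The usual approach takes XPS coverage as permanent, but that spectrum precedes the liquid. Unquantified SEM images show that the coating can subsequently open or detach. Since shapes reflect whatever surface lies underneath, coverage needs checking after dosing. Inspect gaps and edges against dosed bare ITO, which shows the support's appearance, and an identically handled undosed coating, which reveals handling damage. If only dosed carbon opens, lower the dose and reimage. Because dose also affects droplets, compare liquids only at equal doses that leave the coating intact, excluding edges.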